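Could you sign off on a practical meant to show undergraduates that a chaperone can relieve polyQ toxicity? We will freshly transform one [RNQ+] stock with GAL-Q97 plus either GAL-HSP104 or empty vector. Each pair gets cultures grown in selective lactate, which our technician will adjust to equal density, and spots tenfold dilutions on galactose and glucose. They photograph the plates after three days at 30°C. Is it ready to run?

Unequal starting cultures are the usual trouble in a class, but your technician has that covered. I am more concerned that the protection starts no earlier than the injury. A remedy that works gradually will look feeble against harm that is done in hours, however good it eventually becomes.

Your cells first make extra Hsp104 when they land on the plate, just as they start making Q97, which aggregates in nearly all of them within about six hours. The students may see only scattered colonies and write that the chaperone does nothing.

Add one night to the preparation. After an overnight galactose preculture, Hsp104 gives uniform spots while empty vector stays inhibited, probably because Rnq1 seeds are gradually lost and protected cells multiply. Have the technician shift half of each culture into selective 2% galactose the evening before, then hand out both halves at equal density. Rehearse this once, adjusting the induction time until the two strains separate cleanly. Warn the class that preinduced vector cells may grow less even on glucose, since some die overnight. Finally, have them count the isolated colonies from the lactate halves, and treat a recurring excess over empty vector as support for suppression.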